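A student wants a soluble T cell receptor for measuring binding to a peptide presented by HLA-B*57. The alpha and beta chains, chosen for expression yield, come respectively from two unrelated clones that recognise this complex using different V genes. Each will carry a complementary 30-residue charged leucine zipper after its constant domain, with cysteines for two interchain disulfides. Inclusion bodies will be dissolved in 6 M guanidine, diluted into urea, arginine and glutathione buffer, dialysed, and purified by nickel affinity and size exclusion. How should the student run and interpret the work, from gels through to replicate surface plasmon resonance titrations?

A T cell receptor recognises peptide and HLA through one surface formed by six loops, three from each chain. Specificity therefore belongs to the particular alpha and beta pair. Zippers and disulfides hold the chains together at the opposite end of the molecule. Might they distort binding? That is unlikely with properly placed cysteines and correct refolding, since they lie far from the loops.

The real problem is the choice of chains. Two unrelated clones using different V genes generally contact the same ligand in different ways, so their hybrid will probably fold but show little or no specific binding. The student should instead express both chains from one clone, ideally making both parental receptors and keeping the hybrid only as a comparison.

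After refolding and purification, look for a disulfide-linked heterodimer on non-reducing SDS-PAGE, two roughly equimolar chains on reduction, and a single size-exclusion peak clear of aggregates. These show assembly, and the hybrid could pass them all.

For surface plasmon resonance, immobilise the peptide–HLA-B*57 complex, with an irrelevant peptide complex as reference. Inject freshly purified receptor across roughly 0.1 to 200 µM, with replicate titrations and independent refolds, and fit reference-subtracted equilibrium responses. Native pairs typically bind with dissociation constants of roughly 1 to 100 µM. Flat hybrid traces beside a binding parental receptor would point to incompatible chains, and would give no reason to abandon the zipper design.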